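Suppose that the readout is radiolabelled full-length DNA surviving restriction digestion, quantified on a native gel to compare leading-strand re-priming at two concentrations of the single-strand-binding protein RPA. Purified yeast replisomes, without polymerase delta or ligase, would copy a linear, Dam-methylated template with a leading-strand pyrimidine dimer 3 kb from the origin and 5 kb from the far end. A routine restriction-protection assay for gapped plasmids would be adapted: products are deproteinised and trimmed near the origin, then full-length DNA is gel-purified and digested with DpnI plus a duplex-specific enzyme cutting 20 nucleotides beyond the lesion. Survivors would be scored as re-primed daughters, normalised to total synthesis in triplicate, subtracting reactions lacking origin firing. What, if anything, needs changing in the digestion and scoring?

Let's start with the molecule you want. The leading strand stops at the dimer and restarts downstream, leaving a gap. If that gap covers the site at +20, the enzyme can't cut, and you get a labelled, full-length survivor. More re-priming would give more survivors, so what else could do that?

Unreplicated template carrying stray label should be removed by DpnI and the no-firing subtraction. Stalled forks should be excluded by gel purification, and deproteinisation stops RPA itself from shielding the site. Synthesis straight through the lesion makes the site duplex, so those molecules get cut.

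But suppose the helicase carries on to the end and the leading strand never restarts. That daughter has 3 kb of labelled duplex and a 5 kb single-stranded tail, so it resists cutting too. It may run apart from full-length duplex, though I wouldn't assume clean separation, especially from partly filled molecules.

Then there's the other daughter. In a gapped-plasmid assay, everything else is duplex and gets cut. Here, without polymerase delta or ligase, the lagging daughter consists of unjoined fragments. Nicks alone would rarely protect it, but incomplete extension is expected to leave gaps, and any gap over the site will. That molecule is labelled, roughly full-length, hemimethylated and dependent on origin firing, so it passes all your filters. Worse, RPA affects priming by polymerase alpha, so the frequency of those gaps could differ between your two conditions. You could see a reproducible RPA effect with no leading-strand re-priming at all, and dividing by total synthesis wouldn't correct it.

Would a second cut farther downstream help? It would identify the single-stranded tails, but lagging daughters would often be duplex there, just like re-primed ones. We need to know which strand carries the downstream label.

So I'd keep the digest as an enrichment step and stop scoring survival alone. Denature the survivors and capture their label on unlabelled, strand-specific probes for nascent leading-strand sequence well beyond the dimer. Normalise that to leading-strand label upstream of the lesion, measured in an aliquot taken before purification, and keep your no-firing subtraction. Before comparing RPA concentrations, check with labelled strands of each polarity that the probes reject lagging-strand sequence.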